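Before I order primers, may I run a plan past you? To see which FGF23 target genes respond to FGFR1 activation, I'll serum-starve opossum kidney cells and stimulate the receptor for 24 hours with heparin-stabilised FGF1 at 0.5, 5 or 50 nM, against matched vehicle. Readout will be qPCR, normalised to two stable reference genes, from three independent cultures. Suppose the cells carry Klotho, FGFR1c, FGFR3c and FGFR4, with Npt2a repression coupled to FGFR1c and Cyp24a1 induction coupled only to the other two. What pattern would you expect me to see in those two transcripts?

If only FGFR1c were activated, I'd expect Npt2a to fall and Cyp24a1 to stay flat. So I need to ask whether this stimulus is confined to that receptor, and it isn't. FGF1 activates all the signalling FGFR isoforms, including FGFR3c and FGFR4. With heparin present it doesn't need Klotho, and Klotho won't restrict it to FGFR1c.

Could the lowest dose provide selectivity? That would require a large potency gap between the receptors, but FGF1 acts on all three in roughly the subnanomolar to low nanomolar range. At 0.5 nM I'd expect some activation of each, and at 5 and 50 nM strong activation. Any difference between the two genes' dose responses could just as well reflect receptor abundance or downstream coupling. I also wonder about desensitisation over 24 hours, but with stabilised ligand continuously present, that is more likely to trim the responses than erase them.

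I therefore expect Npt2a to fall and Cyp24a1 to rise, both dose-dependently and probably levelling off around 5–50 nM. This will look as though FGFR1 controls both genes, although under your assumptions the Cyp24a1 induction comes entirely from FGFR3c and FGFR4. Vehicle and reference genes cannot expose that mistake.

The primers are still worth ordering, but I'd add an FGFR1-selective agonist antibody verified against the opossum receptor, or repeat FGF1 treatment after FGFR1 knockdown. The selective agonist should repress Npt2a without inducing Cyp24a1, while knockdown should blunt Npt2a repression and spare Cyp24a1 induction.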